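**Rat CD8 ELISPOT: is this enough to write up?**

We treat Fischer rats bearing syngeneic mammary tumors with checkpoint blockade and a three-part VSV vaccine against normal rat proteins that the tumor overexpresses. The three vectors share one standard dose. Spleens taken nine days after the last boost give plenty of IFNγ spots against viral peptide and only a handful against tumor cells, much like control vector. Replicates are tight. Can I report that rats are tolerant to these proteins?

**Best answer**

Your only sample comes from day nine, with each self-antigen at a third of the dose. That date suits the antiviral response. A response to an encoded self-antigen can build over the following weeks, just when you would expect contraction, and at a shared dose it may begin below detection. Your plates cannot distinguish that from tolerance.

I would repeat it this way.

1. Base the conclusion on a harvest about 30 days after the last boost. This is the change that matters most. Take a day 10 group too, but only to see the trend.
2. Hold the dose per vector equal, and give anything that fails in the mixture another try alone at full dose.
3. On both dates, include rats given an irrelevant-antigen vector with the same total dose and blockade, and rats given blockade alone. The antibody can raise antitumor responses unaided, while an irrelevant vector can suppress them.
4. Plate purified CD8 cells unstimulated and with your tumor, an unrelated tumor, candidate peptides and viral peptide. At day 30, reuse the early cell density and add a lower one in case wells become crowded.
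5. Compute net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Retain antigens that beat the same day's vector controls, and use the peptide and unrelated tumor wells to confirm specificity. A marginal but increasing count calls for a later sample.

Allocate rats to dates beforehand and report every death, since survivors tend to be better responders and inflate the late mean. Consult your survival curves and begin treatment soon enough for controls to last. Whether the vaccine restrains tumors needs its own experiment.

Support for the delay is narrow and comes from mice. Your two cohorts will show whether it occurs in rats, though they will not locate the peak.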